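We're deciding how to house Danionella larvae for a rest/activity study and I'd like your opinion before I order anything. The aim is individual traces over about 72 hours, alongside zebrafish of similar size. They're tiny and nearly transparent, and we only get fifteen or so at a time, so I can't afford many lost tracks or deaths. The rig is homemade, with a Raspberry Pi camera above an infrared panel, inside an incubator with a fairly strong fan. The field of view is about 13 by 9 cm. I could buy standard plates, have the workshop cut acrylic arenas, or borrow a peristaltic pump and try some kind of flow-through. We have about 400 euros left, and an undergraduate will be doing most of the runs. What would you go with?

I'd buy clear, flat-bottomed 24-well plates and house one larva per well in static water. A plate just fits your field of view, holds fifteen Danionella plus nine zebrafish, and is easy for an undergraduate to load consistently. Skip the pump, since it adds bubbles, vibration and ways to lose tiny fish.

Use about 2.5 ml of each species' usual rearing water per well at 28 °C, intermix the species, and change their positions between runs. Transfer Danionella with a wide-bore pipette, always submerged, and allow an evening to settle before recording. If they are already feeding, give both species a few rotifers at a fixed time daily and exclude the following hour, because starvation changes activity and risks deaths.

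The fan will cause evaporation, ripples and vibration, so put the plate in a clear box with wet sponges, and stand the whole rig on a heavy slab over rubber pads. Fill the spaces between wells with water. If the box lid fogs, warm it slightly with a heating strip around its edge. For zebrafish at 4 to 7 dpf in 96-well plates, sealing with optical qPCR film stops evaporation, but I wouldn't here, since it prevents feeding, trapped bubbles cost tracks, and Danionella may not tolerate it.

Spend the money mainly on imaging. You want a camera without an infrared-blocking filter, a long-pass filter to exclude the day lighting, and a good diffuser. Mount the camera about 40 to 50 cm away with a longer lens so the walls don't hide fish in the outer wells. Lock focus, exposure and gain, and start at 15 frames per second and about 2,000 pixels across. If contrast is poor, try low-angle infrared light against a dark background.

Before committing a batch, run the full 72 hours with zebrafish and three or four Danionella, checking water loss, temperature and whether motionless fish stay detected. Score lost frames as missing, or they will masquerade as rest. If fish still vanish at the edges, have the workshop mill shallow acrylic wells with sloping walls. If Danionella seem cramped, use 12-well plates and accept fewer fish per run.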